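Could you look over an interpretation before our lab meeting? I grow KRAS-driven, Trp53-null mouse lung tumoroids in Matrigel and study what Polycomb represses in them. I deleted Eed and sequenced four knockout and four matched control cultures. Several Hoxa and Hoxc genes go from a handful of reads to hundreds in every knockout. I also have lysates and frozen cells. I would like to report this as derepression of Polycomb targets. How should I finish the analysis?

Dismissing these Hox reads as an artifact because they came from tumoroids would throw away a sound result. Hox genes do stay silent in such tumoroids after Ezh2 deletion, when residual H3K27me3 persists at their promoters, possibly maintained by EZH1. You deleted Eed, however, which PRC2 needs whether it contains EZH1 or EZH2. No functional complex remains to maintain the mark, so the standard interpretation is appropriate.

1. Verify the deletion by blotting for EED and H3K27me3, with total H3 as the histone loading control. Expect the mark to be essentially absent.

2. Check library quality and sample clustering, and make sure genotype is not confounded with processing batch.

3. Filter on counts in a way that keeps genes expressed in only one genotype. Requiring at least ten reads in at least four samples suits your design.

4. Fit knockout versus control in DESeq2 or edgeR, including the parental line as a term if the cultures are paired. Call genes upregulated at log2 fold change above 0.5 and FDR below 0.05.

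5. Plot normalized Hox counts for every replicate. Hundreds of reads represent real expression, although the low baseline makes the exact ratios imprecise.

6. Test for enrichment of known Polycomb targets, using the genes that passed filtering as the background. Some targets will stay off, because transcription also requires suitable activators.

7. To support direct regulation, map H3K27me3 in both genotypes with spike-in normalization. The induced loci should be marked in controls and unmarked in knockouts.

8. To establish specificity, restore EED and check whether the mark returns and expression falls.

Once the blots and statistics agree, present the result as Hox derepression following PRC2 loss in these tumoroids.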